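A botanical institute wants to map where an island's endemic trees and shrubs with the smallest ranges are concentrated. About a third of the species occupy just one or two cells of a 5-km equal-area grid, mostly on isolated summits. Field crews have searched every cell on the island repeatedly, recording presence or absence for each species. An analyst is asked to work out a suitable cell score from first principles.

The score depends on what produces a small mapped range. In a sparsely collected group, it is often just a buffer around the only specimen, surrounded by unsearched land. Inverse-area weights then turn collecting sites into hotspots, and broad-scale maps need a damped weight such as 1/(A + 60,000 km²). Here, every cell has been searched repeatedly. A shrub mapped on one summit was sought elsewhere and not found, so its small area is a measurement. The ordinary weight applies, and it can be derived as follows.

1. Give each species one unit of value, representing its entire distribution. Because these plants are endemic, the island's grid contains all of it.

2. Count the cells n that the species occupies. Each full cell covers 25 km², so its range area at this resolution is A = 25n km².

3. Divide its unit evenly among those cells. Each receives 1/n, which equals 25/A. A species confined to one cell contributes 1 there, and a species in fifty cells contributes 0.02 to each.

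4. Add the contributions of all species present in a cell. The score is Σ(1/n), which is proportional to Σ(1/A), the usual rarity-weighted richness.

5. Check the arithmetic by totaling the scores over the island. Since every species supplied one unit, the total must equal the number of species.

6. Rank the cells and mark centers using a stated cutoff, such as the top 10% of land area. Report the grid size and the species responsible for each center.

An isolated summit with a high score should stay on this map. Adding tens of thousands of square kilometers to each range would make the one-cell and fifty-cell species almost equal, discarding the very difference that the fieldwork established.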